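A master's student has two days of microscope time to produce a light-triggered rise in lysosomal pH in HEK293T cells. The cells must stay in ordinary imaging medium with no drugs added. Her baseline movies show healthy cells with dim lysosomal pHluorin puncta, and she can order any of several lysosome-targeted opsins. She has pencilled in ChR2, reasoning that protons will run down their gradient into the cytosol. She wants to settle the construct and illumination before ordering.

**1. What would her choice do?**
It would lower luminal pH within a couple of minutes. Proton permeability does not predict the net change while V-ATPase works.

**2. When would ChR2 raise the pH?**
It does so after V-ATPase is blocked with bafilomycin A1, which her drug-free design excludes.

**3. What should she do instead?**
She should express the lysosomal chloride pump NpHR3.0, drive it at 594 nm and read pHluorin under weak 488 nm excitation. The puncta should brighten across one to three minutes, with no change in illuminated opsin-free controls.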